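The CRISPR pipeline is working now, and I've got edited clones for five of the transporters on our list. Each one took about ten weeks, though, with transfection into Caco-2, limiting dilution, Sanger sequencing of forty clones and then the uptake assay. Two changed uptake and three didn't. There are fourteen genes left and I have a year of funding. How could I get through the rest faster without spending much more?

I would stop cloning for the first pass and measure uptake in bulk edited populations, running the genes in parallel. A pool with 80% knockout should reveal most substantial effects, and it avoids the clonal variation that Caco-2 is prone to.

- Check expression first. Use untreated Caco-2 controls from several unrelated RNA-seq datasets, where values consistently below about 1 TPM suggest a gene is off. Stocks differ, so confirm by qPCR on your own cells at the differentiation stage you assay. Set aside genes that are essentially off, and check your three negatives too, since knocking out a silent gene says nothing about what it can transport. Rank the rest by abundance, membrane localisation and likely substrate.
- Deliver Cas9 protein with two or three synthetic guides against one early shared exon, by electroporation if you can borrow a machine. Savings on sequencing and culture will offset some of the cost. If delivery is poor or money is tight, use a lentiviral Cas9 and guide vector with puromycin selection.
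- Sequence one PCR product per pool and estimate editing with ICE or a similar tool. Aim for at least 70 to 80% knockout, and check again at assay time, since unedited cells can take over.
- Pilot with your two hits, one negative and a non-targeting control. If pools reproduce the clone results, do the rest in two batches, with a known hit on every plate and uptake measured in the linear range, normalised to protein.

Allow about two months for the pilot and four to six weeks per batch, depending on differentiation time. That leaves roughly half the year to confirm hits with independent guides and cDNA rescue, cloning only where you need a complete null. When you do clone, starting from a well-edited pool should let you screen about a dozen instead of forty.

If your assay works in cells only a few days after plating, siRNA is quicker still, though partial knockdown makes negatives less convincing. If you suspect that transporters cover for one another, knock out related pairs or overexpress each candidate in HEK293 cells, which can reveal activity that a single knockout misses.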